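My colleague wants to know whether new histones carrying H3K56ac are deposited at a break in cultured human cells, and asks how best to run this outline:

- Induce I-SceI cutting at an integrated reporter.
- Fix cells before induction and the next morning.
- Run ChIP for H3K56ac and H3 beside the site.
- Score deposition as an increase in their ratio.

The deposition marker here is an acetyl group that cells can remove. At a budding yeast HO break repaired by single-strand annealing, sirtuins keep H3K56ac per H3 from rising although chromatin reassembles. Check that risk in your cells with paired cultures, with and without nicotinamide (25 mM in yeast; confirm a suitable dose). Add an uncut locus, and sample closely from induction through repair, since the yeast signal is transient even with the drug. Look for a rise confined to the treated break, with repair and H3 recovery unchanged. Judge reassembly by total H3.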